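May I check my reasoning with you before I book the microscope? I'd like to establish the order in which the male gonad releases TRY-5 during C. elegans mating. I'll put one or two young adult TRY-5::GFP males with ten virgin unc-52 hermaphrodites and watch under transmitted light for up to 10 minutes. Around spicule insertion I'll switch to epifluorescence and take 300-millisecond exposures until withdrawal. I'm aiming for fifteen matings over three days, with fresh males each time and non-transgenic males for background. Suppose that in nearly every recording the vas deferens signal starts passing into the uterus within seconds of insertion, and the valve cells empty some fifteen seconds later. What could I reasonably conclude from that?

If this sequence turned out to be wrong despite clean background controls, I would look first at whether disappearing fluorescence really meant release. Non-transgenic males cannot reveal bleaching or movement out of focus. However, bleaching should dim the illuminated structures progressively, and movement would have to remove the valve signal at nearly the same moment in almost every mating. Neither readily mimics one pool entering the uterus while another stays bright and then empties. Your 300-millisecond exposures are also far shorter than the fifteen-second gap, provided you take frames in quick succession. Starting fluorescence around insertion may clip the very beginning, but that blurs the onset without reversing the order.

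The other thing your controls cannot see is an effect of the partner, since every hermaphrodite is unc-52. Their paralysis makes it easier for a male to locate the vulva and insert, and could alter how long he stays. To change your conclusion, though, it would have to rearrange the discharge of two compartments within a wild-type-behaving male after insertion. The mutation principally affects the hermaphrodite's muscle attachment, while ejaculation is driven by the male's own neurons and muscles. A modest shift in timing is conceivable, but a reversed order is unlikely.

You could reasonably conclude that TRY-5::GFP is transferred in a reproducible sequence, with the vas deferens pool beginning to pass within seconds of spicule insertion and the valve pool released about fifteen seconds later. Report the intervals as measured with unc-52 partners, and note whether uterine fluorescence rises as the valve empties. The recordings would not by themselves show when TRY-5 acts on sperm or whether the two pools have different jobs. For the question of order, your design is suitable, and I would book the microscope.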